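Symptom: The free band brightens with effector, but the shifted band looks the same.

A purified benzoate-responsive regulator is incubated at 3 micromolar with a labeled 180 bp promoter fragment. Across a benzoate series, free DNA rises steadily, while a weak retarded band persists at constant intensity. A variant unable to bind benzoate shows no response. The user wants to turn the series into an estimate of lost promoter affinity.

The constant shifted band means the extra DNA comes from somewhere else. Benzoate may be preventing nonspecific precipitation, which would also fail in the nonbinding variant.

Image the whole gel. Express free, complex, well and smear signals as fractions of the DNA-only lane, and subtract their sum from one to find missing probe. Falling well or missing signal points to solubilization. Centrifuge the reactions and measure Kd in solution with buffer, saturating benzoate and a nonbinding analogue. Report weaker binding only if benzoate's effect clearly exceeds both replicate scatter and the analogue's effect.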